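SNAP labelling is meant to show how much new mitochondrial protein a T cell makes, by attaching a dye to it. During the customary warm washout, however, the cell keeps sending labelled protein for disposal. Cells with the fastest turnover therefore seem to make less than they do.

Antibody capture of an acetyl mark is meant to reveal new histones, the DNA-packaging proteins, at a repaired break in yeast. The signal can stay flat while histones arrive, probably because enzymes promptly erase the mark. Inhibiting them uncovers a brief rise.

Both methods report only what removal has spared.

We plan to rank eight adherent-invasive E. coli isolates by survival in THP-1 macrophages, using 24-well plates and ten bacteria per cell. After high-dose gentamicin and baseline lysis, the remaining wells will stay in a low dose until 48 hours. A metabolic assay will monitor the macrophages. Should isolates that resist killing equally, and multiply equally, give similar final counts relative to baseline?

They need not, because this count is also a remainder, and unequal removal makes equal performers look different. Bacteria correspond to the dye or mark, and live exit into gentamicin removes them. Expect a frequent leaver to look too easily cleared, even with normal bulk viability. Release can range from about 1% to 10% in two hours. We cannot simply pause this loss as we might inhibit an enzyme, so we collect what leaves.

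1. Record each isolate's baseline count, L0, and allow separate wells for several harvests.
2. Two hours before each harvest, wash at least twice, plate the last wash, and add antibiotic-free medium.
3. Plate the entire supernatant (S), then the same well's lysate (L).
4. For each isolate, incubate macrophage-free supernatant and plate it at intervals. Optical density can miss early divisions. Shorten the window if bacteria multiply within it.
5. Rank by L/L0, with S/(S+L) and (S+L)/L0 alongside. Withhold the label "poor survivor" wherever release is high.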